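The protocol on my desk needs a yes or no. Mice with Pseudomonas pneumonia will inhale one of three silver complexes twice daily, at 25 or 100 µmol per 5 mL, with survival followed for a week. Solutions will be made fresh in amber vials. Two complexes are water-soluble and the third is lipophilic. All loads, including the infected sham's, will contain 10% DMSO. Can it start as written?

Silver solutions can deteriorate in light, but fresh preparation in amber glass covers that.

What holds me up is the solvent given to everyone. That looks balanced, yet it only works if solvent and treatment act independently. Where one modifies the other, each arm carries a different error, and the sham, having no drug in it, shows none of them.

My two soluble complexes are exposed to just this. In this model, 10% DMSO appears to take away most or all of such compounds' high-dose benefit, leaving the low dose looking better. The evidence is slim and the reason unknown, but I could wrongly write off 100 µmol as useless.

So my answer is no, because uniform DMSO can't be counted on to subtract out. I'll move the soluble pair into sterile water at both doses, and give the lipophilic complex the lowest DMSO percentage that holds its top dose. Each vehicle gets a concurrent infected sham. DMSO versions of the soluble pair stay only as bridging arms, at both doses if we can afford it and otherwise at 100 µmol. If their benefit over sham changes with vehicle, I'll restrict the ranking to compounds within each vehicle.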